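Copper and zinc go back into a tube of metal-free SOD1, and the enzyme regains full activity. Meanwhile, the copper can oxidize its cysteines, which neither a metal assay nor an activity assay notices. If the protein then fails to aggregate, the bound metals get the credit, though oxidation may be responsible.

Or take peptides labeled with TMAB mass tags so that their amounts can be compared. Contaminants in the reagent modify tyrosine, histidine and cysteine, draining away the expected signal as though an enzyme had cut the peptide. Both treatments do their advertised job, and both also alter groups that nobody was watching.

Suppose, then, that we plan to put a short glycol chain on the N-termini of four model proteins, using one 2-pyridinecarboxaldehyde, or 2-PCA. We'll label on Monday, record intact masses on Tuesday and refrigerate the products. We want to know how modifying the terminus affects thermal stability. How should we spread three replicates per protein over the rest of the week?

Notice that our timetable also trusts a reagent to touch just one group. The 2-PCA is our copper, and the mass spectrum is our reassuring activity assay. A chain attached elsewhere could pass that test. We would overestimate terminal labeling, and every replicate would credit the terminus with another site's effect.

And 2-PCAs can indeed leave persistent adducts away from both the terminus and lysine. We don't know where, or how commonly, but one added chain doesn't establish its site. There is also something our analogies couldn't tell you: labels come off. Depending on the protein and reagent, two days in the refrigerator may cost nothing or more than half.

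So book a screening week first. Try several reagents on each protein, taking spectra before and after 24 hours of dialysis at 4 °C. Where extra labels remain, map the singly labeled material or switch reagent. Follow label loss all week, dialyzing to prevent reattachment. Then give each protein its best reagent, and fit its replicates within the time that its label lasts.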